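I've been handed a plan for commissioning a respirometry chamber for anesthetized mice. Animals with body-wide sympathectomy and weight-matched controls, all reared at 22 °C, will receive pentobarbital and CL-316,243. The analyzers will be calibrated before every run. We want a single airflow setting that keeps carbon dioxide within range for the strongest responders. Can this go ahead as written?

Analyzer drift is the obvious concern, but calibration before each run covers it.

What catches my eye is a lesion that disables several things at once, which misleads when the combined loss is assigned to one of them. A mutation that blocks self-association of the viral RNA exporter Rev also misplaces the protein, so association looks more necessary than it is. Here, pentobarbital can exaggerate the sympathectomized animals' deficit, probably because their hearts and lungs can't keep up, and brown fat could take the blame.

But I'm not explaining a deficit. I need only the top of the range. At 22 °C the controls will have recruited brown fat through their nerves, so they will set that ceiling. Pushing the lower group lower can't move it.

I'll run the plan with pentobarbital as written, and choose the airflow from the highest control trace.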